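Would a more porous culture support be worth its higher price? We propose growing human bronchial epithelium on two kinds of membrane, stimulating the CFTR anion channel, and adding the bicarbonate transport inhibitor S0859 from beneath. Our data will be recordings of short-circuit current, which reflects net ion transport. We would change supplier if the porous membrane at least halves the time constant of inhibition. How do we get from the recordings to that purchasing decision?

The decision rests on R = τ(porous)/τ(standard), so distortion in either time constant carries into it.

Plot secretion as positive. If current approaches its plateau I∞ at a rate proportional to the distance remaining, then I(t) = I∞ + A·exp(−t/τ), where A is the amplitude and τ includes drug access. In human bronchial cultures, however, S0859 causes a small, temporary rise before its modest inhibition. Calling that rise P(t) gives

I(t) = I∞ + A·exp(−t/τ) + P(t).

A single exponential fitted from addition absorbs P into τ, and the errors need not cancel in R.

To locate P, give matched cultures on each membrane amiloride against sodium absorption, 10 µM CFTRinh-172 against CFTR, 100 µM of the stimulant CPT-cAMP, and bumetanide against chloride uptake. Follow with S0859 or solvent. In test cultures, hold CFTRinh-172 until last and add S0859 at a steady current.

If the blocked traces match and test traces show no rise, P is negligible, so fit after mixing. Otherwise, time P and first try fitting after it vanishes.

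The blocked response can be written P′(t) − L(t), where P′ is the transient under blockade and L is any lasting inhibition. Subtracting it leaves the decay plus P − P′ + L. If the blocked trace returns to baseline, L is zero and you can try subtraction, though P′ only approximates P. If it ends lower, do not subtract, because you would add back current that was really inhibited.

Should you need the early points, check whether the chloride channel blocker CaCCinh-A01 removes P while sparing stimulated current, since it can inhibit CFTR too. With no established dose, try pretreating with the lowest that does both, or go without.

Calculate plateau inhibition as the drop divided by total CFTR current, meaning stimulated current before bumetanide minus current after CFTRinh-172. Keep the absolute drop if L is nonzero.

The algebra does not prove that these adjustments recover true rates, so refit with later starts. If either τ shifts, or P covers most of the decline, report only plateau inhibition and choose the membrane on other grounds. If both hold, change supplier when R is 0.5 or less.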